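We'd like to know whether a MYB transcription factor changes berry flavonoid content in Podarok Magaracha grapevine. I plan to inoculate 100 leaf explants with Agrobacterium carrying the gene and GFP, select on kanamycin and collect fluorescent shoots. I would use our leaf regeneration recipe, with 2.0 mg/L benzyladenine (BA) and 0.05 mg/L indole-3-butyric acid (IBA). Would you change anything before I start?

A medium's performance on untransformed leaves doesn't guarantee transgenic shoots. In this cultivar, your recipe regenerates most untransformed explants, but after inoculation and kanamycin selection it yields fluorescent callus without transgenic plants. Increasing IBA won't help. Replace it with indole-3-acetic acid (IAA): modified Murashige and Skoog medium with 2.5 mg/L BA and 0.4 mg/L IAA works. Only a few percent of explants, at best, will give fluorescent shoots, and most shoots won't elongate. To get vines for your flavonoid measurements, switch to IAA and inoculate hundreds of explants.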